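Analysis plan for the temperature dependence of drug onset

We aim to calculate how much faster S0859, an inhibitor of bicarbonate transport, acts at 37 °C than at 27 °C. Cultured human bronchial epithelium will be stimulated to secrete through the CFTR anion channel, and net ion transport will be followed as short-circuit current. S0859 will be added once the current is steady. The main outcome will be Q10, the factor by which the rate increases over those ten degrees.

Q10 depends on both time constants describing the decline alone. In human bronchial cultures, a small temporary rise precedes the fall caused by S0859. Fits that include it could turn a difference in that rise into a false difference in inhibition rate.

At each temperature, matched cultures will receive the CFTR blocker CFTRinh-172 at 10 µM before stimulation, and later S0859 or solvent. With secretion positive, these traces will show when any transient ends.

We will first try fitting test traces beyond that point with I(t) = I∞ + A·exp(−t/τ), where I∞ is the final current, A the amplitude and τ the apparent time constant. Blocked traces that level off below baseline will not be subtracted, as they contain true inhibition.

Because this window's kinetic accuracy is unestablished, every fit will be repeated from a later start. If both constants are stable, we will report Q10 = τ(27 °C)/τ(37 °C), which includes effects on drug access. If either shifts, or a transient spans most of the decline, we will drop Q10 and compare plateau inhibition.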